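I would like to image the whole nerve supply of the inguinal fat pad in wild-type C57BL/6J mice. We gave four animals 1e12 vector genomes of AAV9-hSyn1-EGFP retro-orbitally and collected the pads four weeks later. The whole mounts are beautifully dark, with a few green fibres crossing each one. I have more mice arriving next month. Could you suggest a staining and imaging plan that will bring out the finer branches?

What stands out is hSyn1 paired with systemic AAV9 in inguinal fat. Although sold as pan-neuronal, this promoter can miss both tyrosine hydroxylase (TH)-positive and CGRP-positive axons there, even though most local nerves contain synapsin. Your few fibres are probably a biased sample, and anti-GFP staining will not recover the rest.

1. Change the promoter for the next mice. Inject AAV9-EF1α-EGFP retro-orbitally at 1e12 vector genomes and wait four weeks. EF1α reaches both classes, with less adipocyte signal than CAG.
2. Co-stain whole mounts for GFP, TH and CGRP, using saline-injected mice to judge autofluorescence.
3. Trace segments that lie clear of labelled cells, letting the counterstains identify the axons.
4. Score the fraction of each class carrying GFP in bundles, around vessels and in the parenchyma. Judge coverage before darkness of background.

The evidence comes from small qualitative screens, and other labs report mixed results. Check it now by staining your existing pads for TH and CGRP. Many stained axons without GFP would confirm that the vector missed them.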